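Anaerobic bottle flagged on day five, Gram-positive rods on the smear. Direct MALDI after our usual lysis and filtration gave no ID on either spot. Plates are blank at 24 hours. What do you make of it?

My best bet is Cutibacterium acnes, possibly lost in your prep. It typically flags late in the anaerobic bottle and takes three to five days on plates, so nothing at 24 hours is expected. The possibilities, in order, are:

1. It is Cutibacterium. Look for pleomorphic, clumped rods. Despite its thick wall, alkaline Brij 97/CAPS buffer may lyse it, so it is lost during filtration and stronger extraction can't recover it. This may not hold in every lab, so check your buffer and compare smears of treated and untreated broth. Rely on colonies from untreated broth. For a provisional answer today, spin the blood cells out of 2 to 5 mL gently without detergent, pellet the supernatant, wash, and do a full ethanol, formic acid and acetonitrile extraction.
2. It is another slow grower, such as Actinomyces, Eggerthella or Bifidobacterium. Branching suggests Actinomyces, while large boxy rods suggest Clostridium and deserve an immediate call. The same extraction applies.
3. The stain shows dead organisms or debris. This is unlikely if rods are plentiful and the bottle's growth curve is convincing.

Check the spectra too, since few peaks suggest poor yield, while good peaks without a match suggest a library gap.

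Reincubate the bottle, subculture to prereduced anaerobic blood agar and chocolate in CO2, and leave the anaerobic plates undisturbed for 48 hours, holding them for seven to ten days. If nothing grows, do an acid-fast stain and send broth for 16S sequencing.

Report the Gram result now. A single late Cutibacterium bottle is usually skin contamination, but take it seriously with multiple positive sets or a prosthetic valve, cardiac device, shunt or joint replacement.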